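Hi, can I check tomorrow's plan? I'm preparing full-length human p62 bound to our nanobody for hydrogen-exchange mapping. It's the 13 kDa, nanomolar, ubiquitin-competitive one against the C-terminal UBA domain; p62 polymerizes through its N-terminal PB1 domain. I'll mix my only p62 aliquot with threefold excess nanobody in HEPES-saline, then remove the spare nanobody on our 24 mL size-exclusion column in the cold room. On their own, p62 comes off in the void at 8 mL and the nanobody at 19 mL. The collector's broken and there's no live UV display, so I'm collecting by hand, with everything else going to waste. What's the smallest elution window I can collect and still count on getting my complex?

The known elution volumes belong to the two proteins separately, while the required volume belongs to their complex. Adding mass to something already in the void cannot move it earlier, so a narrow cut around 8 mL works provided that p62 remains a large polymer after binding.

Loss of the nanobody during the run is a minor concern. Nanomolar affinity, threefold excess, cold conditions and rebinding among closely spaced UBA domains all favour retention. Free nanobody at 19 mL is also well separated from any large species.

The weaker link is polymer size. The nanobody binds the opposite end of the protein from PB1, which argues against direct interference. However, elution in the void shows only that the material exceeds the column's limit, and says nothing about how far, or which contacts keep it there. UBA domains also dimerize, and ubiquitin binding competes with that dimerization. A ubiquitin-competitive nanobody could therefore break UBA contacts that link or stabilize PB1 assemblies. Polymerization may well survive, but shorter oligomers could enter the resolving range and be discarded unseen. With one aliquot and no live trace, that loss would be irreversible.

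The window must consequently extend to the smallest plausible complex. One p62 with one nanobody is about 60 kDa and partly disordered, so it should elute ahead of the free nanobody, at roughly 14 to 17 mL depending on the resin. Starting at 7 mL catches the leading edge of the void, and stopping at 18 mL excludes most spare nanobody. Collecting that range in a single tube would dilute the sample badly, whereas separate tubes preserve both concentration and separation.

Collect 7 to 18 mL as separate 1 mL fractions, and use SDS-PAGE to identify those containing both proteins before pooling. The complex is more likely than not to remain near 8 mL, but nanobody-induced disassembly is an untested risk that makes a void-only cut unsafe. The wider window is very likely to contain it.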